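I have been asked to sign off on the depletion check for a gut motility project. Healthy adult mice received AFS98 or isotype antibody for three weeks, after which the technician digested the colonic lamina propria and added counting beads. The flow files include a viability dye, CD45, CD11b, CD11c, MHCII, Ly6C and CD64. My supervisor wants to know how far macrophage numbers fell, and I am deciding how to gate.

I should use the standard gate, counting live CD45⁺CD11b⁺CD64⁺Ly6C⁻MHCII⁺ cells, and report percent depletion as 100 × (1 − treated mean/control mean).

I would hesitate with acutely infected tongue. There, limited evidence indicates that four days of CSF1R blockade removes Langerin⁺ dendritic cells, which happen to be CD64-high, while Langerin⁻ macrophage-like cells keep roughly their usual numbers. But these samples are colon, where CD64 is a well-established macrophage marker and resident macrophages depend on CSF1R. The ordinary reading applies, so I will treat a fall in absolute counts as macrophage depletion.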